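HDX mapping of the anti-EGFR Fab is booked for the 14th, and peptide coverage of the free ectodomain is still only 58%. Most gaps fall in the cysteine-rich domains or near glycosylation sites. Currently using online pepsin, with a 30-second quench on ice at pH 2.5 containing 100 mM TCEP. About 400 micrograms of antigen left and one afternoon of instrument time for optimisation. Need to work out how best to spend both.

I'll spend the afternoon mainly on reduction, since 30 seconds in 100 mM TCEP without denaturant is too mild for about 25 disulfides. First try is final concentrations of 400 mM TCEP and 2 M guanidine hydrochloride for two minutes on ice, checking that the mixture is at pH 2.5.

At about 5 micrograms per injection, eight runs cost 40, so I can cap optimisation at 80 and keep 320 for mapping. I'll run the current condition, the new quench at one, two and five minutes, and 3 M urea in place of guanidine. Then come slower digestion flow or a nepenthesin II column, if available, and a repeat of the winner, leaving time for blanks. The shortest hold that works wins, to limit back-exchange.

The glycan gaps may partly be a search problem, so beforehand I'll re-search existing data with common N-glycans allowed. If gaps persist, acid-active PNGase Rc after the quench is best, if obtainable in time. Otherwise, I can treat 20 micrograms with PNGase F under native conditions the night before and add one run, adopting it only if the antigen stays soluble and binds the Fab.

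Around 80% coverage with overlapping peptides would do. If I fall short, I'll keep the 14th, treat the gaps as untested and cover plausible ones by mutagenesis.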